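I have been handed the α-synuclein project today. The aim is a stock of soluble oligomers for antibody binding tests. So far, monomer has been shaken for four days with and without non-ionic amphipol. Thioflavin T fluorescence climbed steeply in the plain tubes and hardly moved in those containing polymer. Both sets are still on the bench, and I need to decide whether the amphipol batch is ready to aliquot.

My first instinct is to repeat the readings, but replicates would share any systematic error. The signal depends on dye access as well as fibril mass. Aβ42 monomer can form abundant fibrils in this polymer with barely any rise, possibly because polymer coats them. The evidence is narrow, so I must check my own protein.

Order matters here. The same polymer keeps Aβ42 fibril-free when it traps oligomers already formed in detergent, and fluorescence looks much the same either way. We started from monomer, which is the risky route.

I will put both four-day samples, and polymer alone, on glow-discharged carbon grids for electron microscopy. I will start with about 15 μM protein, adsorb for one minute, stain with 0.75% uranyl formate and compare several fields.

Abundant fibrils would mean that the dye is under-reporting and the batch is unsuitable. Small spheres could simply be empty amphipol, so a fibril-free sample will still need size exclusion chromatography and limited proteolysis. For now, I am recording only reduced fluorescence.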